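An intervention can shift a readout by acting on the steps that produce it, leaving the underlying quantity unchanged.

Resazurin estimates cell number from the fluorescent product that living cells make. Anti-androgens can brighten hormone-deprived prostate cancer cultures without adding cells, apparently by increasing each cell's output, so an inhibitor resembles a stimulant.

In fly wings, the protein DIAP1 is used to track Yorkie, which switches on its gene. Overactive TOR signalling lowers the protein, seemingly after transcription, so Yorkie looks inhibited without detectably being so. The two cases share a pattern rather than a mechanism.

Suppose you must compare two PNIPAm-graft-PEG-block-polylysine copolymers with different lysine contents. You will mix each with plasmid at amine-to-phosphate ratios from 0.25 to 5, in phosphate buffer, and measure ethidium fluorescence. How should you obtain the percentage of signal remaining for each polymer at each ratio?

| Intervention | Readout | Tempting conclusion |
|---|---|---|
| Anti-androgen | Resazurin | More cells |
| TOR | DIAP1 | Less Yorkie activity |
| Copolymer | Ethidium | No accessible DNA |

The pattern says to check the dye, but cannot give the direction. Limited evidence shows that these copolymers quench it by about 25% without DNA, so even a reading equal to dye alone can hide accessible DNA.

Cell-free blanks miss the resazurin error, but this interference needs only polymer and dye. Prepare that mixture for both copolymers at every concentration, treating it like the samples. Then calculate 100 × (polyplex − matched blank)/(free DNA − dye alone).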